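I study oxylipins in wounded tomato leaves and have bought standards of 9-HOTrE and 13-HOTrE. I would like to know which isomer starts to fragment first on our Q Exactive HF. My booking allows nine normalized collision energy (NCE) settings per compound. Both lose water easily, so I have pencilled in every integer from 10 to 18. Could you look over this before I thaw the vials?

Move most of those settings upward. On this instrument, ions like yours often give nearly the same spectrum anywhere below about NCE 18, even when they are fragile. Your list could measure one point nine times.

Begin with replicate scans at 10, 18 and 20, expressing each ion as a fraction of its scan's summed intensity. If 10 and 18 match within scatter and 20 differs, use your remaining six settings at 21, 22, 24, 27, 32 and 40. If 20 matches too, search higher for the first change and cluster your points just above it. Add lower settings only if 10 and 18 differ. Check both isomers, because 18 is a guide from lipid mediators on one instrument and may not hold for your compounds.

Fit each ion from the edge of the flat stretch upward, since including that stretch can distort a smooth curve. Compare the isomers only above their edges. If a fragment already outweighs its precursor on the plateau, call that crossover unresolved. Extrapolating downward cannot tell you which isomer breaks first.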